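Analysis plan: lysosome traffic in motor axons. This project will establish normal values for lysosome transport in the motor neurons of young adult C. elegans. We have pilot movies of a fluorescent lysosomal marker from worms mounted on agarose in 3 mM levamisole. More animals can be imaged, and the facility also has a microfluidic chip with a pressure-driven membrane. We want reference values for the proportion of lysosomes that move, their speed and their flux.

Averaging the pilot movies could build a drug effect into the reference values. In larval touch neurons, 3 mM levamisole roughly doubles the fraction of mitochondria that move while lowering anterograde speed by about a quarter. A paralytic can therefore bias two measures in opposite directions. The evidence is narrow and may not extend to lysosomes, so we will calibrate our own preparation.

1. We will image stage-matched animals under the membrane alone, with levamisole on agarose, and with levamisole under the membrane. Pressure will be equal in both membrane groups, and dose and exposure equal in both drug groups. The combined group is essential because it separates the drug from the mounting.

2. Axonal region, movie length and movement threshold will be fixed. We will start from at least 0.6 μm over five frames at three frames per second, confirming in every group that stationary jitter stays below this and that faint moving lysosomes are equally detectable.

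3. Each animal's moving fraction will be its moving count divided by its total count. Flux per hour per 100 μm will be 100 × number moving / (hours recorded × micrometers observed). Fraction, flux and speed will be reported separately, with the last two split by direction.

4. Fractions will be compared by analysis of variance with Tukey's pairwise tests. We will begin with about 15 animals per group and size the flux comparison from pilot variance.

5. If the single treatments differ, a combined group resembling the drug-only group will implicate levamisole. One resembling the membrane-only group will point to the mounting.

6. Reference values will come from drug-free animals, and treated and untreated recordings will never be pooled. We will describe these as values for restrained worms, which may differ from freely moving ones.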